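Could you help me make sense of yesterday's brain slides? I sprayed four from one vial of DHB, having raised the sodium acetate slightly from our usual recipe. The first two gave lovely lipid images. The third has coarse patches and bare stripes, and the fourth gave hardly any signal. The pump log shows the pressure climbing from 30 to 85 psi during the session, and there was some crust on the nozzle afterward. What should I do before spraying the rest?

Clear the nozzle before spraying anything else, because it almost certainly clogged as you went. Rising pressure and crust fit a restriction that made the spray sputter on slide three and deliver very little to slide four. The extra sodium acetate is the likeliest trigger, although DHB can also crystallize at a hot or idle tip.

1. Turn off the heater and let the nozzle cool. Flush the loop and line with 50% methanol for 10 to 15 minutes, then water for the salt, then methanol for residual DHB. Remove the crust with a damp swab, without poking the opening.
2. Run your usual solvent at normal flow and temperature, and check for a steady pressure near 30 psi. If it stays high, depressurize, disconnect the nozzle and retest. A return to low pressure means the capillary needs soaking or replacing, while continued high pressure points to the tubing or filter.
3. Make fresh matrix to your usual recipe, dissolve it fully and pass it through a solvent-compatible 0.2 µm filter. Check yesterday's vial too, since sediment would suggest precipitation before it reached the nozzle.
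4. Spray a blank slide and inspect the coating under a microscope. Weighing it before and after will confirm your usual loading.
5. Resume with one tissue slide. Flush for a few minutes between slides, keep solvent flowing whenever the nozzle is hot, and stop if pressure climbs about 20% above baseline.

If the original recipe also clogs, check the gas flow and lower the nozzle temperature by 5 to 10 °C. If you need the extra sodium, apply it in a separate light spray before the DHB.

The first two datasets should be usable, though their adduct ratios may differ from your usual recipe. Slide four may be worth respraying if it is nearly bare, but I'd replace slide three and keep both out of quantitative comparisons.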